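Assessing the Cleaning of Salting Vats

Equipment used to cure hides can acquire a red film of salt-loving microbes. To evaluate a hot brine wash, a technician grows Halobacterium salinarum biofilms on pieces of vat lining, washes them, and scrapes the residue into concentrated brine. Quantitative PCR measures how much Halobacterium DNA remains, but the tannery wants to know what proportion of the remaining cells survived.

Propidium monoazide (PMA) blocks amplification from leaky cells, but its ordinary use would underrate the wash. Salt weakens the dye, and the S-layer apparently obstructs it. Plain dilution risks bursting survivors, whereas sucrose lets them tolerate reduced salt.

The pelleted residue is therefore resuspended in 2 M NaCl, 25 mM KCl and 15% sucrose. Biofilms receive 20 mM EDTA for 10 minutes, which disaggregates the S-layer and rounds the cells while preserving the live signal. Half the sample then receives 100 µM PMA. Both halves spend 10 minutes in darkness and 40 minutes on ice under 470 nm light, before tenfold dilution in water and amplification of about 580 bp.

EDTA and target length are both essential. Together they delay dead-cell amplification by more than 10 cycles, compared with roughly 6 without EDTA and 3 with a 100 bp target.

The intact fraction is approximately 2^−(sample delay − live control delay). Because support comes from a single strain, wild vat communities require fresh validation with live controls, killed controls and colony counts.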